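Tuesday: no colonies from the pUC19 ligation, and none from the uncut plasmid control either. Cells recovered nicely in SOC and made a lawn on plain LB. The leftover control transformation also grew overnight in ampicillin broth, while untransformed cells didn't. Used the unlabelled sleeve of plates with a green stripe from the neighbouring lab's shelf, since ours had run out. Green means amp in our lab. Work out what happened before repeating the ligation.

My best bet is that the green-striped plates contain a different antibiotic, such as kanamycin. Green means amp in our lab, but I don't know the neighbours' code. The lawn on LB shows that the cells survived, and growth in amp broth, where untransformed cells failed, shows that the control took up plasmid. That leaves the plates, so this tells me nothing about the ligation yet.

First I'll ask next door what green means. If they say amp or aren't sure, I'll streak the amp broth culture on one of their plates and on a fresh LB plate with 100 µg/mL ampicillin. Growth only on ours would confirm that theirs are the wrong antibiotic or a bad batch. Growth on both would point to Tuesday's plating, perhaps a hot spreader or too few transformants, since broth can grow up from a handful of cells.

There's no need to religate yet. I'll pour and label our own plates, adding the amp once the agar is at about 55 °C. If any ligation recovery is left in the fridge, I'll spin it down and plate it all. Otherwise I'll transform 2 to 5 µL of the remaining ligation, alongside 0.1 ng of uncut pUC19 and a no-DNA control. I'll only redo the ligation if the uncut control gives plenty of colonies and the ligation still gives none.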